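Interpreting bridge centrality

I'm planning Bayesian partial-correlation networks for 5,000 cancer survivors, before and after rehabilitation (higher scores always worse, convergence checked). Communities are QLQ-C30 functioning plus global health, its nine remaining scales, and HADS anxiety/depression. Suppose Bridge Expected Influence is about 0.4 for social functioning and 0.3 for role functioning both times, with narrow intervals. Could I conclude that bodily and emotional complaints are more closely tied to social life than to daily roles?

No, not from those values. Your nine remaining scales include financial difficulties, which is neither a bodily nor an emotional complaint, and its link with social functioning could account for the whole gap.

Bridge Expected Influence adds up a node's signed edges to all nodes outside its community. For social and role functioning, that means eight symptom scales, two HADS scales and financial difficulties. One misplaced scale would matter little if its edges were tiny or similar for both, but here there is good reason to expect an imbalance. The social items ask whether the condition or its treatment has interfered with family life and social activities, and the financial item follows them with almost the same framing. They share both wording and subject matter. Role functioning is more naturally tied to fatigue and pain.

The financial edge needs to be only 0.1 stronger for social functioning to explain its lead. As an illustration, if that edge were 0.25 for social and 0.05 for role functioning, the remaining sums would be 0.15 and 0.25, reversing the ranking. Narrow intervals and agreement across visits offer no protection, since the same edge is counted precisely both times.

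Keep financial difficulties in the network, but exclude its edges from the bridge sums. In each posterior draw, calculate the social minus role difference separately for the eight bodily symptoms and for the emotional scales. Consider including QLQ-C30 emotional functioning in the latter, since your grouping currently leaves its edges to both nodes uncounted.

If those differences still favour social functioning, you can say it has stronger net conditional associations with these complaints. Until then, you can say only that it has the larger bridge sum under your chosen grouping.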